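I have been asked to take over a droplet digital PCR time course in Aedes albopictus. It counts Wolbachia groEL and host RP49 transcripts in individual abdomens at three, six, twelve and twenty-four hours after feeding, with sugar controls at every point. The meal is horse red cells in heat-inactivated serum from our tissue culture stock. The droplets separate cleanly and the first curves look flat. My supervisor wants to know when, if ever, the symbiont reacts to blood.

Each count is the end of a chain: a female swallows a meal, its components act inside her for hours, and the instrument measures the resulting RNA. Our chain starts with heated serum, in which complement and some other components have been disabled. If Wolbachia responds to any of those, directly or through the host, finer counting and more time points will not recover the response. I need a matched unheated curve.

1. I will confirm Wolbachia in the generation I use.
2. I will get untreated horse serum and divide each donor's supply. Half gets 56°C for 30 minutes, and half stays fresh or promptly frozen. Comparing a new bottle with our old stock would confuse heating with donor.
3. I will combine each half 1:1 with one preparation of washed cells and test complement by hemolysis. I will note any anticoagulant, because EDTA inhibits complement.
4. I will offer sugar and both meals to one cohort in parallel and sample every group at all four times. Variation among the existing abdomens will guide replication.
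5. I will make cDNA with random primers, since oligo(dT) would miss most bacterial RNA. After checking that RP49 is stable, I will divide groEL copies by RP49 copies for each female.
6. At each time, I will estimate three differences in log ratio with confidence intervals. Unheated versus sugar answers my supervisor. Unheated versus heated isolates the heating. Heated versus sugar tells me only about our old recipe.
7. I will measure Wolbachia DNA as well, to separate more cells from more transcription.

Support for this effect is limited to one population and one time, and its cause is unsettled, so my unheated curve could be flat too. For now, I will report no detectable change after a meal containing heat-inactivated serum.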